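When does a second test add almost nothing? Cell biologists time protein export by releasing a tethered fluorescent cargo. After long starvation it can look delayed while other assays show normal transport, possibly because release itself is slow. More cargoes on the same tether cannot settle the matter.

Microbiologists judge a yeast's response to a rival by clear zones, death stains and colony counts. All three can show nothing while the cells are changing shape, because all measure inhibition or death. Both sets of tests have a common blind spot.

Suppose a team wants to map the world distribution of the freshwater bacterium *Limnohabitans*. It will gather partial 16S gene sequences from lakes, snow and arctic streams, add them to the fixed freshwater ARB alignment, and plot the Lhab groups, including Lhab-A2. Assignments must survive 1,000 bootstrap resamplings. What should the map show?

Those thousand checks all reuse one piece of preparation, and repetition cannot reveal a fault built into every repeat. The resamplings correspond to the extra cargoes or the three yeast readouts. Their common dependence is the alignment, which decides which bases are compared, and small errors there matter when genera barely differ.

Expect the map to risk exaggerating the range. Lhab-A2 appears to combine true *Limnohabitans* with relatives of *Polaromonas* found mostly in snow, ice and arctic streams.

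Even a curated label therefore needs testing. The team should add near-full-length cultured sequences from every neighbouring genus, including *Polaromonas*, *Rhodoferax* and *Curvibacter*, alongside *Limnohabitans*. It should remove the gaps, realign references and new sequences together, and build trees with and without trimming to the shared region. Only stable placements should be mapped by genus, with the rest reported by family and database label.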